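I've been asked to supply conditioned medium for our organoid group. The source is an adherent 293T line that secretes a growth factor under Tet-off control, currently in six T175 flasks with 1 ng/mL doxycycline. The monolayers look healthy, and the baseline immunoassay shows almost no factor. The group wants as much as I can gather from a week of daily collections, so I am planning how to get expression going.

My instinct is to rinse out the doxycycline, but these monolayers must last all week. Rinsing probably loosens them, and it tends to leave a smaller, less predictable total. Dilution should be enough: 0.7 mL of leftover liquid in a final 35 mL gives 0.02 ng/mL, and the next feed lowers it further.

So I'll just aspirate, slowly add warm drug-free medium, discard and replace it tomorrow, and collect daily thereafter. This is untested in our line, so I'll rinse a few spare flasks and compare the total factor collected per flask.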